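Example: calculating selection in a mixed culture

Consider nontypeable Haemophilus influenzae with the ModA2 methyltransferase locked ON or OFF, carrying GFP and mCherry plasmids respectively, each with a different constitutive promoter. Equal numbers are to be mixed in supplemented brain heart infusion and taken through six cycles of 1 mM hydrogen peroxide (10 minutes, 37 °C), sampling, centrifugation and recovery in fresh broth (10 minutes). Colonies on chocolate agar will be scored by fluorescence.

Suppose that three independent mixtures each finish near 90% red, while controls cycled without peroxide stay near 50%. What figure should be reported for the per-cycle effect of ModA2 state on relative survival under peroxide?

Relative survival multiplies the ratio of the two strains at each cycle, so work in odds. Your OFF:ON ratio goes from 1:1 to 9:1, and the sixth root of nine is about 1.44.

The strains also differ in fluorescent protein and promoter. Your untreated mixtures show that these have little net effect on growth, pelleting, plating or scoring, but a label effect appearing only under peroxide wouldn't cancel. To explain the result, however, the GFP construct would have to cut survival by about 30% relative to mCherry at every exposure while showing no cost otherwise. That seems unlikely. Neither protein is a catalytic peroxide scavenger, and the peroxide released during chromophore maturation is small beside a 1 mM challenge. Bleaching wouldn't bias the count either, because colonies make fresh protein. ModA2, which regulates many genes, is the more plausible cause, and swapping the labels would test that directly.

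Report about a 1.44-fold survival advantage per cycle for OFF over ON. Equivalently, ON survives about 0.69 times as well as OFF, a difference of 0.37 natural-log units per cycle. Describe this as the geometric mean over six cycles of exposure and recovery in these labelled strains.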